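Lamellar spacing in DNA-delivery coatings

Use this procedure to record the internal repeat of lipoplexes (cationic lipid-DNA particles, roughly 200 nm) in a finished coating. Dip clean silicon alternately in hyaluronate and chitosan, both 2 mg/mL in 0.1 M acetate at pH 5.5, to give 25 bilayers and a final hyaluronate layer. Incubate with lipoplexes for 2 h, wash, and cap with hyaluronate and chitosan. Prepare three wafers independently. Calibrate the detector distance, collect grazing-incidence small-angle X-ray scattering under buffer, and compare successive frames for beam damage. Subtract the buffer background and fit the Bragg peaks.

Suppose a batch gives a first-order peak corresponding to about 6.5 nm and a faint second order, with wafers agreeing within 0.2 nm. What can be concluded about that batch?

A 6.5 nm repeat places the first-order peak at a scattering vector of about 0.97 nm⁻¹ and the second at about 1.93 nm⁻¹. This 1:2 ratio is the pattern expected of a lamellar stack, whereas a hexagonal phase would normally add a reflection at about 1.73 times the first position. The spacing also fits a lipid bilayer of roughly 4 nm plus a hydrated DNA layer of roughly 2.5 nm. A faint second order is normal, because the bilayer's electron density profile and fluctuations in the stack weaken higher orders.

Buffer subtraction leaves the polymer film's scattering in the pattern, so consider whether the 25 deposited bilayers could supply the peaks. They would need regular, sharply defined layers with appreciable electron density contrast. Hyaluronate and chitosan interpenetrate, swell strongly and have similar electron densities, so they contribute diffuse scattering and are not a credible source of this Bragg series.

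Measuring under buffer avoids shrinkage from drying, frame comparison covers beam damage, and agreement among independent wafers shows that the structure is reproducible. The polymers may have altered the spacing during assembly, but that would be part of the finished coating's structure, which is what this procedure records.

Record the batch as containing lamellar lipoplexes with an internal repeat of about 6.5 nm in the hydrated coating, reproducible to within 0.2 nm across three wafers.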